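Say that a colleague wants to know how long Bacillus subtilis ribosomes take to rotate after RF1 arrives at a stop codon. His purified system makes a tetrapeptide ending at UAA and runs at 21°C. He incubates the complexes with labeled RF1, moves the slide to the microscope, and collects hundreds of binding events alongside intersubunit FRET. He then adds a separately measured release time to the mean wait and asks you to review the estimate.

His movies will mostly show RF1 returning to ribosomes that lost their peptide during the incubation. Such events can miss a large part of termination. Purified E. coli ribosomes with very short peptides take about 30 s to rotate after first binding RF1 at 20°C, an extra wait that release does not account for and that repeat visits lack. Whether B. subtilis behaves this way is not established, so he should measure the first encounter itself.

He should immobilize complexes with peptidyl-tRNA intact, start the camera, and only then deliver RF1. Six minutes at 10 frames per second is a reasonable starting point, with dyes that last well beyond the wait. The slide should stay at 21°C, since a delay of this kind can depend steeply on temperature.

For each ribosome, he should time from the first RF1 arrival to rotation and put later arrivals in a separate set. Comparing the first-arrival mean with his original sum will show whether anything was missed. He should report that mean, with no release time added.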